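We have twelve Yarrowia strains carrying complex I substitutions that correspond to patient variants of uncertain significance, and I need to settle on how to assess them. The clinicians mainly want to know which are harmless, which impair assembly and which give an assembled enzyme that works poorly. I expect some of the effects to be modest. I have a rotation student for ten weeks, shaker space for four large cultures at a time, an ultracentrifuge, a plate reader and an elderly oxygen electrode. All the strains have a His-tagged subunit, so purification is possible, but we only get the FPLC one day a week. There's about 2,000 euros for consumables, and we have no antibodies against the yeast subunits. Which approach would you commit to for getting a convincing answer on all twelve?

I'd commit to mitochondrial membranes from all twelve, measuring complex I content, ubiquinone reductase activity and assembly. That needs neither antibodies nor the FPLC and should fit your budget.

Grow three variants plus the reference in each batch, ideally using the deletion strain complemented with the wild-type gene. Three independent cultures per variant means twelve batches. At two a week, that leaves two weeks for training and two for repeats. Shuffle the groupings, harvest at matched density and freeze aliquots. Include a deletion control once.

On the plate reader, measure content as NADH:hexaammineruthenium activity (200 µM NADH, 2 mM acceptor). Measure catalysis with 100 µM deamino-NADH, which excludes the alternative dehydrogenase NDH2, 60 µM decylubiquinone and 2 mM KCN. Subtract the inhibited reference's rate (2 µM piericidin A or DQA) as background, since quinone-site variants may be resistant. Price the deamino-NADH first. Then run blue native gels with Coomassie and NADH/nitroblue tetrazolium staining.

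Low content with a weak band or subcomplexes indicates impaired assembly or stability. Normal content with a low ratio of ubiquinone to hexaammineruthenium activity indicates poor catalysis. Only calculate that ratio for rates clearly above background, or low content will inflate noise into apparent activity. Substitutions near the flavin can affect both assays, so trust the Coomassie band for those.

Report confidence intervals, adding cultures for differences under about 20%, and reserve purification for two or three ambiguous variants. Keep using deamino-NADH for those, because NDH2 sometimes persists through nickel and sizing columns, making inactive enzyme look active and piericidin-resistant with NADH. Tell the clinicians that normal results mean no defect detected in yeast, which supports harmlessness without proving it.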